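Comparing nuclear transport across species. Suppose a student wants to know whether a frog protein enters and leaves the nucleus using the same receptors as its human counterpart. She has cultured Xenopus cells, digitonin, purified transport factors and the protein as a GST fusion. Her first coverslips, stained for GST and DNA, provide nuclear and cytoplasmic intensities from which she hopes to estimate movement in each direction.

Such images arise when digitonin opens the plasma membrane, soluble contents escape, and added protein diffuses through the remaining cytoskeleton and organelles to the nucleus. Some binds along the way and survives washing. This material understates import by inflating the cytoplasmic reading, and it can be mistaken for export.

Keeping the reaction free of detergent seems prudent but leaves this binding unchecked. The remedy is 0.01% Triton X-100 during transport. At about 0.16 mM, below its critical micelle concentration, it can reduce sticking while preserving the nuclear barrier.

First, permeabilize with digitonin and wash. Prepare transport buffer with 1 µM each of cargo, importin β1 and NTF2, 2 µM Ran, an energy-regenerating system and 0.01% Triton, measured from an intermediate stock. Include importin α for a classical localization signal. Incubate for 60 minutes at room temperature, wash and fix.

For export, wash loaded, unfixed cells and supply 0.1 µM CRM1, 1 µM Ran, 1 µM RanBP1, energy and 0.01% Triton. Fix at intervals. Score at least 30 cells per condition, using the nuclear-to-cytoplasmic ratio for import and nuclear cargo divided by DNA stain for export.

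Next, establish integrity after the full incubation. Apply an antibody that recognizes a frog intranuclear protein, omitting the usual staining detergent. Nuclei should be negative, and those exposed to 0.25% Triton positive. Since antibodies test only a barrier to roughly 150 kDa, also try a dextran near the cargo's size. Confirm that import needs receptors and energy and that cargo remains when export factors are withheld.

The practice rests on qualitative evidence from human cells. Compare no blocker, 1% BSA and Triton under identical imaging, and adopt the lowest background compatible with intact nuclei. If they leak, reduce the Triton or use BSA at 10 mg/mL, expecting slightly weaker blocking. Omit detergent when background is negligible or the subject is membrane proteins or passive permeability.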